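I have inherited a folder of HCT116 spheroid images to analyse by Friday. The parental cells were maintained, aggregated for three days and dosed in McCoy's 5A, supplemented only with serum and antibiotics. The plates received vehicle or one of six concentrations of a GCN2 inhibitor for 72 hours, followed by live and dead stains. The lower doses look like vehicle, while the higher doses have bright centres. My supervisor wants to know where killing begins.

Can I trust the negative wells? I would hesitate if they contained Y-27632, because that common tumoroid additive can hide core killing by GCN2 inhibitors. I would then need drug and vehicle repeated with and without it. These cells had only serum and antibiotics added, so the ordinary dose-response analysis will do.

I will outline cores and rims, calculate integrated density − (area × mean background) in the dead channel, and compare similarly sized spheroids with vehicle. Then I will plot the difference against concentration and report the lowest dose giving a reproducible increase.

Dead centres in full medium make sense. Tight packing restricts nutrient supply, and parental HCT116 has the functional TP53 that this response seems to need. Labs do not all get the same results, so I will suggest checking apoptosis in our spheroids with cleaved caspase-3.

If anyone questions drug activity, blockade of starvation-induced ATF4 is the test. Survival without glutamine would only be exploratory, given conflicting reports of killing and protection. I can start measuring today.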